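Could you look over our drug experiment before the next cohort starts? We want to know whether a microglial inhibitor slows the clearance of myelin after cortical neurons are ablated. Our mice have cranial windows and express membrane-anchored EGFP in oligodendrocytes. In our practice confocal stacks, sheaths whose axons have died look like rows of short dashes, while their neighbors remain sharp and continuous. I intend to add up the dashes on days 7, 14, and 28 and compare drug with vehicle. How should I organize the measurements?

What catches my eye is that the dashes appear only where the axon has died. Such sheaths can persist as bright pieces connected by thin, faint membrane, which two-photon imaging detects and confocal may not. Adding up dashes would probably score surviving membrane as cleared, and a drug that changed its brightness could seem to change clearance. Sharp neighbors offer no reassurance, because they have not dimmed.

Here is how I would run the cohort.

1. Acquire every session, including baseline, by two-photon excitation at 920 nm. This is the change that matters most. A 20×, 1.0 NA water objective and 1.5 µm z-steps will serve.
2. Use the dashed sheaths in your practice animals to choose power, averaging, and a threshold that lift faint connections above background. Apply the same criteria to both groups.
3. Before ablation, trace sheaths lying roughly parallel to the pia. Register those traces to later stacks using nearby structures.
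4. Work on projections of about eight slices, but open the individual slices and raise the contrast wherever a sheath seems interrupted.
5. Measure the dashes and their connections as a single sheath. Deduct only shortened ends and stretches without signal that exceed about 1.5 µm, which is a convention.
6. Compare drug with vehicle using 100 × current length / baseline length.
7. If you also want compaction and have spectral confocal reflectance, merge the 448, 488, 552, and 638 nm reflections and divide reflective length by EGFP length. Keep this apart from clearance, because reflectance can drop within a day while membrane stays.

The concern rests on qualitative observations from different microscopes, so its size is unknown, and even two-photon may overlook some membrane. To estimate it on your equipment, image dashed and healthy sheaths in both modes at one sitting and see whether confocal comes up short only on the dashed ones.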